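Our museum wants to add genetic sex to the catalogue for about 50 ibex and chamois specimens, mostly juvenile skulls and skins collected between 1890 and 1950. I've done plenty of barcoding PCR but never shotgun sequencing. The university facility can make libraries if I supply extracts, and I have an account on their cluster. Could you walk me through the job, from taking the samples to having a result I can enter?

You'll sequence each specimen lightly and compare X with autosomal coverage. Start with eight, including known males and females of both species.

Take 20 to 50 mg of petrous bone or tooth root, or a few square millimetres of skin. Prefer bone, since tanning damages DNA. Work somewhere that has never held your PCR products, bleach tools between specimens and include a blank per batch. Digest bone in EDTA and proteinase K, and rinsed skin in tissue lysis buffer with proteinase K. Purify with an ancient DNA silica protocol, such as Dabney's, because standard kits lose short fragments.

Tell the facility the DNA is degraded. Request dual-indexed libraries without shearing or selection against short inserts, and one to two million read pairs each.

On the cluster, nf-core/eager handles trimming, merging, mapping and duplicate removal. Map both species to a goat assembly with an assembled X, or to sheep. Filter at mapping quality 30, count with samtools idxstats, and divide X reads per base by autosomal reads per base. In theory, males cluster near 0.5 and females near 1, but an imperfect reference may pull both lower, making females look intermediate. Plot each species separately and place two cutoffs in the gap between its clusters, checking them against your known animals. Females should sit at roughly twice the male value.

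Require about 10,000 mapped reads and enter results between your cutoffs as undetermined. For failures, sequence more if duplication is low, or try another tissue. Record sex, tissue, method, reference, read count, ratio and cutoffs, keeping any original label sex in its own field.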